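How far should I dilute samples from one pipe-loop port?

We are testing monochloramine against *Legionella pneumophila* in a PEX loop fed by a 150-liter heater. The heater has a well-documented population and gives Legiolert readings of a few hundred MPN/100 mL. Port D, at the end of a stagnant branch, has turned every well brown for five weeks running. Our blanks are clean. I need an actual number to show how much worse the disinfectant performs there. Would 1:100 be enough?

Best answer: Dilution might just give you an in-range count of the wrong organism. Other bacteria can brown those wells, and they can take over one branch while the heater yields true *L. pneumophila*.

Before discarding any tray, from either location, sample random positive wells of both sizes at BSL-2 for species-specific PCR. With n tested and no failures, the true fraction is at least 0.05^(1/n) with 95% confidence, so ten wells support 74%.

A tray without failures keeps its MPN, reported with n. Any other needs its remaining positives tested and its MPN recalculated from confirmed wells, or it is unquantifiable. Because MPN is nonlinear, you cannot simply apply a percentage. If D confirms and still saturates, then dilute.

Also collect a liter next time and concentrate the leftover water for qPCR and BCYE plating. Full trays despite negative plates and intermittent qPCR suggest an interferent. Plate the PCR-negative wells, retest colonies, and identify persistent strangers by 16S sequencing.

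Until confirmed, those five readings are presumptive and cannot show whether monochloramine is failing or succeeding.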